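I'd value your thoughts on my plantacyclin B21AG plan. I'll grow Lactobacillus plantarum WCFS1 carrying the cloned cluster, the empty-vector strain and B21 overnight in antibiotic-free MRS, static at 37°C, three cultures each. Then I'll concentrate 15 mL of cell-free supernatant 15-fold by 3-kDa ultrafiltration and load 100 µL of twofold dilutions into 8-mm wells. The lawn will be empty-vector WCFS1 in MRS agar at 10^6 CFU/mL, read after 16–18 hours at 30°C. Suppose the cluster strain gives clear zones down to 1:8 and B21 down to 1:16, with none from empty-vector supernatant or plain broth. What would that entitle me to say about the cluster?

The first thing I'd ask of any Lactobacillus halo is whether it's just acid. But lactate passes through a 3-kDa membrane, so you aren't concentrating it 15-fold, and your indicator is itself acid tolerant. More decisively, the empty-vector strain has the same background, gets the same treatment and gives no zone. For acid to explain this, the cluster strain would need to make enough extra to inhibit after eightfold dilution, which isn't realistic in the same medium. That control also covers the host's own plantaricins and concentrated medium components, and there is no selection antibiotic to carry over.

Growing without selection could allow some plasmid loss, but that would lower the recombinant's titre. It couldn't create activity, so the positive result stands. The mature peptide is roughly 5.7 kDa, so finding activity in the retentate fits, and the lawn lacks the cloned immunity genes, making it a suitable indicator.

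As for amounts, taking the reciprocal of the last inhibitory dilution per 100 µL gives 80 AU/mL of concentrate for the cluster strain and 160 AU/mL for B21. Those correspond nominally to about 5 and 11 AU/mL of original supernatant. The gap is one dilution step, which is the resolution of the assay, so I'd report the endpoints for all three cultures and treat "half as much" as approximate.

So, with that pattern across your replicates, you can say that the cloned cluster is sufficient to make WCFS1 produce and release antibacterial activity, as expected for functional heterologous production of plantacyclin B21AG, at a titre within about twofold of the native producer under these conditions.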